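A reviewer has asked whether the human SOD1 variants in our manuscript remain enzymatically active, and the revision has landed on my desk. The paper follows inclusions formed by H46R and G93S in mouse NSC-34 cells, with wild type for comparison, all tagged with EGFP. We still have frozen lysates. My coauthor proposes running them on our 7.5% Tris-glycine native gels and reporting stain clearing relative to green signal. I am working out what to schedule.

The schedule has to allow for cloning, because this figure needs SOD1-tdTomato. In our frozen lysates, the EGFP fusion would migrate almost alongside endogenous mouse SOD1. Extra mass does not guarantee separation when charge and shape also govern mobility. A nearly inactive variant could therefore be credited with the host's activity, and I could wrongly tell the reviewer that it works. Our EGFP micrographs and denaturing immunoblots remain valid.

Once wild type, both variants, and inactive G85R carry tdTomato, I can transfect them, reserving some untransfected cells. Six hours later, I'll pool and replate each construct's cells for vehicle or 0.5 µM CuATSM, with treated wild type serving as the positive control.

Harvest falls about 48 hours after transfection. I'll extract in cold 100 mM Tris, pH 7.5, plus 0.1% Triton X-100 and protease inhibitors, and spin out debris. Native electrophoresis takes 30 minutes at 60 V and 2.5 hours at 125 V, all at 4°C, through 4.5% stacking and 7.5% resolving gels at pH 8.8. The fluorescence scan comes next, followed by NBT/riboflavin staining of the same gel and image alignment.

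I also need a pilot day. The tag preference rests on qualitative evidence from a single line and gel system, and the bias is unmeasured. Any clearing at fusion positions in G85R or untransfected lanes means altering the acrylamide percentage or run length. A dilution series will show where both readouts are linear.

For analysis, I'll assign monomer, dimer, and oligomer bands, since a mutant may form few dimers. Using identical species across samples and omitting host SOD1, I'll calculate background-subtracted clearing over corresponding fluorescence, relative to wild type on the same gel. Dimer fraction gets its own panel. The legend will explain that activity per soluble fusion depends on copper loading and cannot establish intrinsic catalytic ability.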